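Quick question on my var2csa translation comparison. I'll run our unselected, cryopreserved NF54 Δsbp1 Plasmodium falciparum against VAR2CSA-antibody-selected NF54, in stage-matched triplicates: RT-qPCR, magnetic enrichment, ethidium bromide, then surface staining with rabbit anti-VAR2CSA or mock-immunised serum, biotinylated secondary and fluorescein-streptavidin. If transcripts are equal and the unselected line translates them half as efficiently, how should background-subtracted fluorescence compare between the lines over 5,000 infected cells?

My first thought is that half the translation should give half the fluorescence, but that requires both lines to deliver VAR2CSA to the red cell surface equally well. Antibodies on intact cells only see protein that has completed that journey.

Could the unselected line have an export defect? I needn't invoke gene loss during culture, because it is Δsbp1. Skeleton-binding protein 1 is a Maurer's cleft protein required to deliver PfEMP1, including VAR2CSA, to the surface. Without it, the protein is made but remains inside. That is an essentially complete block, large enough to swamp a twofold change in translation. Magnetic enrichment and ethidium bromide will still identify infected cells, and mock-serum subtraction only removes background, so nothing in the workflow corrects for it.

I therefore expect the Δsbp1 line to sit at about mock-serum level, near zero after subtraction, while selected NF54 stains clearly. I would see that even with equal translation, and counting 5,000 cells won't help. To compare translation, I would use unselected NF54 with intact sbp1 and verified export, or measure VAR2CSA synthesis by pulse labelling and immunoprecipitation, or ribosome loading, relative to transcript.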